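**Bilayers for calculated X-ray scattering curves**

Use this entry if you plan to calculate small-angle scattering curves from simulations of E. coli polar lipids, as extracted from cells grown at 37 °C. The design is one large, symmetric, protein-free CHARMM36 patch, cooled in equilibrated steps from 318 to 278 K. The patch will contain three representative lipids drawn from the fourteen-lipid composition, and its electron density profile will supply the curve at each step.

1. Balance the chains first. Aim for about 37% saturated, 38% unsaturated and 25% cyclopropanated, allowing a lipid with no saturated chain. The customary palmitoyl at every sn-1 position forces 50% saturation and risks gel at the bottom of the cooling series.
2. Verify each fraction with Σxᵢnᵢ/ΣxᵢNᵢ, where xᵢ is mole fraction, nᵢ counts chains of that class and Nᵢ counts all chains. This gives cardiolipin's four chains their proper weight.
3. Run small replicate patches of the reduced native and full mixtures at 278 K, comparing area, thickness and tail order. Reduction can raise order and add about 0.05 nm of thickness, which would shift the scattering minima, but not every lab finds the same result.
4. If the reduced patch is too ordered, try 18:1 Δ9 in place of Δ11 and compare again. The non-native chain packs less tightly and largely corrects the structure in CHARMM36, leaving a slight excess thickness in the cold.
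5. Scale up the native version if it agrees, or the Δ9 version if that one does. If neither is close enough, build the large patch from the full mixture.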